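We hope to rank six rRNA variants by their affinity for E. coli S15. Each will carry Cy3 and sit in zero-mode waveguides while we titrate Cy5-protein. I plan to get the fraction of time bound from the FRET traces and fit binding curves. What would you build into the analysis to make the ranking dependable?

Make sure that time counted as bound comes with donor dimming. Some traces gain acceptor signal alone, so midpoint FRET scoring can exaggerate occupancy and distort your ranking.

For these, exclude donor dark periods and threshold A(t) × [D(t) − D0]² once per trace, using acceptor A, donor D and the no-FRET donor level D0. The score is serviceable for S15 near 0.5 FRET, but it isn't established for low-FRET variants or as more accurate than scoring by hand. Confirm opposing steps for every variant, then fit curves to those occupancies.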